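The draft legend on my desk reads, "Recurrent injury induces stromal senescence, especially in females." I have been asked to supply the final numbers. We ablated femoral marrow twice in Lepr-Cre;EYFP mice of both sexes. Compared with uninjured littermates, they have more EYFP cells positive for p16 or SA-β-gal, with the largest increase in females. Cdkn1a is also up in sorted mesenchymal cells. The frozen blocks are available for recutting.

Before supplying numbers, I need to know how many of those cells are fat. EYFP persists when injured stroma becomes adipocytes, and females can accumulate more of them. That alone could produce both claims in the legend. The Cdkn1a result cannot rescue it, because the sorted fraction is mixed and has lost most mature adipocytes.

I'll recut the blocks and combine each marker with perilipin and LepR, checking nuclear ownership through the depth of the section. Each EYFP cell goes into one of three columns: adipocyte, LepR-positive stroma without perilipin, or other.

Each mouse then gets three numbers per column: cells per marrow area, the proportion staining positive, and the share of all positive cells. Injured females get compared with control females, and males with males. If females simply have more adipocytes, staining at the usual frequency, the difference is compositional. "Stromal" stays only if positivity climbs within that column.

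I expect the legend to end up naming adipocytes, though the precedent is narrow. If we can get p16-creER reporter mice, I'll check the assignment independently, with tamoxifen two days before harvest and the same co-stains.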